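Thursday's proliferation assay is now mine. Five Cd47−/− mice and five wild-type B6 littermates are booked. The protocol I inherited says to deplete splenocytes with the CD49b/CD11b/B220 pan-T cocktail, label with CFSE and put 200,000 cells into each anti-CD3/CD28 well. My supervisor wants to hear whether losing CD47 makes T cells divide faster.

I will add CD3, CD4, CD8 and NK1.1 staining for both genotypes, before CFSE and again at collection. Counting alone would treat immature NK cells as T cells, since those without CD49b, CD11b or B220 evade depletion. Knockouts bring more of them, and theirs divide more during stimulation.

Each well gets 200,000 divided by the CD3+ fraction, and I will read division only in CD4+ and CD8+ events negative for NK1.1. I cannot predict the distortion, so I will compare gated with ungated values and retest any phenotype after sorting.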